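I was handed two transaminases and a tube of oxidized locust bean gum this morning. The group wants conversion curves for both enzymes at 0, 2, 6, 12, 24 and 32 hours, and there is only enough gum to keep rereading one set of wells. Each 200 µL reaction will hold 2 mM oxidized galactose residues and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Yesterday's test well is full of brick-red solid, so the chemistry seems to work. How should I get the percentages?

I should seal the plate with clear adhesive PCR film, shake it upside down, and keep that one film on throughout. The solid will then build up on the adhesive as a transparent layer. My instinct was to resuspend and reseal, but an opaque slurry is only semi-quantitative, and each discarded film would take signal with it.

So I'll read a baseline on quadruplicates, then incubate at 37 °C and 600 rpm, checking that liquid touches the film. Each time, I'll flip the plate upright, average nine positions at 440 nm, and flip it back.

I need 0.1–1.0 mM pyruvate standards, treated alike for about 24 hours to reach completion. Their line gives product = (blank-corrected absorbance − intercept) / slope. Percent conversion of oxidized residues is 100 × product / 2 mM. The 1.0 mM ceiling is just 50% here, so anything higher means smaller volumes and recalibration.

Gelled gum could hold color back, so I'll finish by reading the rinsed film and the liquid separately. I'm really measuring donor use, which is barely validated on polymers, so key yields need direct product analysis.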